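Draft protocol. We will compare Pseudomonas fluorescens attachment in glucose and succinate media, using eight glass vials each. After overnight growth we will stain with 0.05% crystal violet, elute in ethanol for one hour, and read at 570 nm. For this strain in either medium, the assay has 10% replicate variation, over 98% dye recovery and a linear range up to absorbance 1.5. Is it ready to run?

Comments. An extract is standing in for a whole sample, which misleads if an appreciable part ends up elsewhere, as when ceramide lipids leave with the hexane used to defat tissue extracts. In biofilms, ethanol can leave more dye in one group than another, hiding a real difference until a second elution with 10% acetic acid releases it.

That requires a sizeable residue. Here less than 2% stays behind in either medium, too little to conceal a meaningful difference, so ethanol alone is adequate. Run it as drafted.

1. Wash three times, stain for two minutes, and wash three more times.
2. Shake gently in ethanol for one hour, covering the stained ring.
3. Read at 570 nm and compare the blank-corrected means.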